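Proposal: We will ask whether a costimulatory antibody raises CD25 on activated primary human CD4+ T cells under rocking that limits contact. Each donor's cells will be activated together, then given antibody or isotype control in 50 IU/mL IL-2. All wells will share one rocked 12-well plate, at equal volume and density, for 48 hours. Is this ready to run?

Review: Donor variation is the obvious objection, but each donor supplies both arms. I spent longer on the use of motion to keep cells apart. A handling step can change the state of cells, and when only one arm receives it, that change gets counted as a treatment effect. Gentle agitation can lower CD25 and ICAM-1 on activated CD4+ cells despite added IL-2, possibly because clustering sustains activation. Labs' results are mixed, so anyone comparing rocked with static cells should check for that drop, which could hide a real increase.

Here, however, the isotype wells ride on the same plate as the antibody wells, and the claim concerns only rocked cells. Any lowered baseline is already in the control. Run it as written, and report log2(antibody / isotype) of CD25 intensity for each donor.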